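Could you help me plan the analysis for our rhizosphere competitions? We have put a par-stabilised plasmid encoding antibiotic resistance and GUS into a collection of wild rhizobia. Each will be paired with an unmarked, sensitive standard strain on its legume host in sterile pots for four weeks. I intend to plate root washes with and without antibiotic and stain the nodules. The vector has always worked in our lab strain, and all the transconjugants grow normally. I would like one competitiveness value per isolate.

Your plan needs a plasmid retention control for every isolate. A sizeable minority of wild rhizobia lose even par-stabilised vectors, and neither normal growth nor your lab strain rules that out. Your subtraction would award those cells to the standard.

Beforehand, passage each isolate for roughly 20 generations without antibiotic. Plate nonselectively and patch 100 or more colonies onto selective agar.

Alongside the competitions, inoculate plants with each marked isolate alone and repeat the patching at four weeks. The resistant fraction, r, from these plants is the value that matters most.

At harvest, accept the counts wherever r is close to one. Otherwise, fingerprint sensitive colonies from the mixed pots and return them to the correct strain. As a fallback, divide resistant counts by r before subtracting from totals. Your index is the corrected final ratio of isolate to standard divided by the corrected starting ratio.

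When staining, treat patchy nodules as a warning. Unstained nodules could contain either strain, so type their occupants. Repeat badly affected pairings using a chromosomal marker validated against the parent.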